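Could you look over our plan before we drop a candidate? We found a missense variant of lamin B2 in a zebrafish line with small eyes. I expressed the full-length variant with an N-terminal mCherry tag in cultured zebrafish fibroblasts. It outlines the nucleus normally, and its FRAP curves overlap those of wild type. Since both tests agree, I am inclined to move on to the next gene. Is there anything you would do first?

Remake both wild type and variant with the CaaX cysteine changed to serine, and repeat your imaging and FRAP alongside the original pair. Lamin B2's farnesyl anchor could keep a poorly assembled protein at the rim and immobile, fooling both tests together. Use the same fibroblasts at similar expression, judging the anchorless variant against anchorless wild type, since removing the anchor itself weakens rim targeting. A defect seen only there suggests compensation by the anchor. Evidence for this is limited to a fly lamin, but keep your candidate until you have checked.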